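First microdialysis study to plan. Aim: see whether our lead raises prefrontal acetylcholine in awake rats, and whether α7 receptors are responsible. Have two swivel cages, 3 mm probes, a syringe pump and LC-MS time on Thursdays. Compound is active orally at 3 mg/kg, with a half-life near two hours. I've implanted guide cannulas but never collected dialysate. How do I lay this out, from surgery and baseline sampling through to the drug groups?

I'd run a pilot in three or four rats, then a dose response, then the antagonist study. First confirm that your LC-MS can quantify about 0.1 to 0.2 nM acetylcholine in perfusate, using a deuterated internal standard and separating it from its endogenous isomer, γ-butyrobetaine. That should let you omit neostigmine, which distorts the pharmacology.

Aim for medial prefrontal cortex, about 3.2 mm anterior and 0.6 mm lateral to bregma, with the membrane spanning roughly 2 to 5 mm below dura. Allow a week's recovery, habituating rats to the cage and gavage. Insert the probe the evening before sampling and perfuse slowly overnight with artificial CSF containing about 1.2 mM calcium.

Next morning, set 1.5 µL/min, equilibrate for two hours and collect 20 minute fractions. Take four baselines, dose, and collect for four hours, correcting for the outlet tubing's delay. Collect into chilled vials and freeze promptly at −80 °C. Two rats on Monday and two on Wednesday fit your Thursday slot. Weigh the first vials, since anything well below 30 mg of fluid suggests a leak or blockage.

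In the pilot, look for baselines stable within about 20%. Then compare vehicle with 1, 3 and 10 mg/kg, using six to eight rats per group, randomized across days and cages. Gavage itself briefly raises acetylcholine, so judge everything against vehicle. If time is short, use just vehicle and 3 mg/kg.

For mechanism, run vehicle, lead at its lowest reliable dose, blocker and the combination, giving everyone both administrations. Systemic methyllycaconitine (MLA) sometimes works, but enters the brain poorly, so failure to block is inconclusive. I'd use NS-6740, which enters well and desensitizes α7, starting from the mouse dose of 10 mg/kg s.c. 10 minutes beforehand. Blockade may vary between setups, so confirm that it inhibits your lead's α7 currents and nearly saturates brain receptors across your sampling period, using ex vivo radioligand binding in separate rats. MLA through the probe bypasses brain entry and is better for asking whether the receptors are local, though selectivity is harder to ensure. Use that if your lead is a positive modulator, which can make NS-6740 activate α7.

Analyze percent of baseline over time, with area under the curve as your main outcome, and verify placements histologically. If basal levels are undetectable, check probe recovery and try 1 µL/min before adding 10 to 100 nM neostigmine.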